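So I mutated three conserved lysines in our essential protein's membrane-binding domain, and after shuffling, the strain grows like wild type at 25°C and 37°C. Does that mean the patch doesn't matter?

Not necessarily. It shows those lysines are dispensable for growth at those two temperatures. I'd consider four explanations, likeliest first.

1. Other contacts keep enough protein on the membrane. Try glutamates if you used alanines, or also mutate neighboring basic and hydrophobic residues.
2. Extra expression hides a defect, which happens even with CEN plasmids. Integrate the allele at its native locus.
3. Wild type survived the shuffle through recombination. Confirm the strain is Ura minus, then amplify and sequence the gene.
4. The defect lies between your temperatures. Lipid-binding mutants can fail at 35°C yet grow at 37°C, possibly because heat raises PI(4,5)P2. Spot beside wild type at 25, 30, 35 and 37°C.

The most direct test is comparing tagged mutant and wild-type localization, with a blot for levels. More cytoplasmic signal from intact protein suggests the patch contributes. If they match, try growth at 16°C, weakening a partner that recruits the protein, or a liposome binding assay.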